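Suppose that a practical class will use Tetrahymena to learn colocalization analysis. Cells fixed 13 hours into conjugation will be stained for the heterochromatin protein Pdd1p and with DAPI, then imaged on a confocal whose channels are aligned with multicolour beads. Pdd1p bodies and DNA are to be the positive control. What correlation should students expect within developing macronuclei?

Channel misregistration, the standard suspect in colocalization, is handled by the beads. Less obvious is the step from two molecules sharing a place to their labels being bright together. When a compartment's contents take a label poorly, real association can appear as avoidance.

Pdd1p bodies are dim with DAPI, so peaks in one channel will meet troughs in the other. Students should expect a weak or negative correlation, and may blame their software or decide that Pdd1p avoids DNA. In fact, anti-DNA antibody stains the bodies intensely, and they probably concentrate DNA. Why DAPI disagrees is unknown, and another dye could do likewise.

The instructor should pair anti-Pdd1p with a sequence-independent antibody to double-stranded DNA from another host, keeping DAPI for comparison. Before class, titrate the staining and check that DNase treatment and omission of the DNA antibody each leave that channel dark. Prepare supporting slides by FISH for a repeated eliminated element, followed by Pdd1p staining, so that students can locate that DNA within the DAPI-dim bodies.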